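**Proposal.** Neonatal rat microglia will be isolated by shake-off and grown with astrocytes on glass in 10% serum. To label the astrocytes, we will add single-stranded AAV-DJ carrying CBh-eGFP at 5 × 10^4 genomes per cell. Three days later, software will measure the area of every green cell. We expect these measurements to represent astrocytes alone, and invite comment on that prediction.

**Review.** Specificity here depends entirely on one cell type living up to its name for resistance. Resistance seen with some vectors and environments can vanish with others. CBh is broadly active, so any microglia that take up this vector could be scored as small astrocytes, pulling the mean area down.

There is reason to suspect that they will. In serum-cultured neonatal mouse microglia, this same capsid, promoter and dose can give low, even expression within two days. Findings differ between laboratories, the explanation is unknown, and rat co-cultures may behave differently.

Please transduce a trial coverslip, stain for Iba1 and GFAP on day three, and count green Iba1-positive cells, using a no-virus coverslip to set the autofluorescence threshold. If microglia are labelled, exclude them by staining or move to an astrocyte-selective promoter.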